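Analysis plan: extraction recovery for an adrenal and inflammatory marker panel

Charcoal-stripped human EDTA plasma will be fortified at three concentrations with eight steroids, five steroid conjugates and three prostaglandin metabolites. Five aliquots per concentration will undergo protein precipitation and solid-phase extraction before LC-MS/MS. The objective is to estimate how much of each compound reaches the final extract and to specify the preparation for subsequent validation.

All aliquots will be digested with proteinase K ahead of precipitation, because this increases recovery from fortified, stripped plasma. Conventional phosphoric acid pretreatment decreases recovery in this matrix and will be omitted.

Each 250 µL aliquot, containing internal standards, will receive 5 µL of enzyme (20 mg/mL) and 5 µL of calcium chloride (0.25 M) and be shaken for 15 minutes at 37 °C. Protein will then be removed with 125 µL of zinc sulfate (0.1 M), 250 µL of cold methanol and centrifugation. A 375 µL portion will be diluted with 225 µL of water and applied to HLB at approximately 25% methanol to preserve retention of polar compounds.

Reference samples will be identically processed blanks fortified after extraction, with the amount adjusted for the fraction of supernatant transferred. Percent recovery will equal 100 times the sample's raw peak area divided by the reference area. Class means of roughly 75% or higher are expected. Results will be reported by compound and concentration, and the digested, acid-free preparation will proceed to validation.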